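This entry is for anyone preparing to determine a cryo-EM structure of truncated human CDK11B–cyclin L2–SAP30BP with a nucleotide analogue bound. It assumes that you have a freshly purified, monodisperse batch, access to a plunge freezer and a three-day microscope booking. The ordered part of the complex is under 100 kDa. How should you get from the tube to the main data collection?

1. Plan to screen in 3D first. This complex can show extreme preferred orientation on conventional grids, and neither purity nor good 2D classes rules out a smeared map.
2. Dilute to about 0.4 mg/mL in 40 mM HEPES-KOH pH 7.9, 200 mM KCl and 2 mM MgCl₂. Add the analogue on ice.
3. Split the batch, and give half 200 µM of the published 21-residue cryo-peptide. Lookalike peptides may not work. The other half is your control, because the peptide's own contribution is unproven.
4. Apply 4 µL to plasma-cleaned UltrAuFoil R1.2/1.3 grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. Make at least two of each in one session so that they are comparable.
5. Refine about 500 movies per grid from similar ice. Compare angular distributions and directional Fourier shell correlation at equal particle numbers, since particle count affects map quality.
6. Choose plain grids if their coverage is adequate, and peptide grids if only theirs is. Otherwise, try detergent, a support film, another construct or tilting.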